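Leave out the added iron when assaying an endoperoxide-forming enzyme

Adding Fe(II) is routine in assays of Fe(II)/α-ketoglutarate oxygenases, but it can give you the wrong product. With 100 µM FeSO₄, purified NvfI converts asnovolin A to a hemiacetal isomer instead of the endoperoxide. Without added iron, the major product is the endoperoxide, the same compound the enzyme makes in its native fungus.

The supplemented assay looks like a success. The isomer has exactly the expected mass and is stable enough to isolate, so you could solve its structure correctly and still assign the wrong function to the enzyme. Be alert whenever the product might contain an O–O bond, especially if it has the right mass but differs from the natural metabolite in retention time or structure.

The likely explanation is that the enzyme makes the endoperoxide, and free Fe(II) then cleaves the O–O bond and rearranges it. Alternatively, the extra iron could change the reaction within the enzyme. Omitting it recovers the endoperoxide either way.

Run the reaction with no added iron, using enzyme purified in buffers without EDTA. Workable conditions are about 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, at 30 °C for 2.5 hours. The enzyme still needs metal, and 1 mM EDTA abolishes its activity. The metal already present, probably iron that copurifies with the protein, is enough for catalysis. Include an EDTA control, and do not read activity without a supplement as metal independence.

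This product switch is established for one enzyme and substrate in vitro. Other endoperoxide-forming enzymes of this family may share it, so do not assume that the supplement is safe for them. They may also retain too little metal to work without one. If yours is inactive, the first thing to try is about one equivalent of iron per enzyme, although this is not a proven remedy. Added iron can help an enzyme that consumes an endoperoxide, but do not assume that it leaves such a substrate intact.

For a new enzyme, run reactions with and without 100 µM FeSO₄, keeping everything else the same. Compare LC–MS retention times at the expected product mass, ideally alongside the metabolite from a strain blocked at the next pathway step. Unless the two reactions give the same product, leave the iron out and characterise the product made without it.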